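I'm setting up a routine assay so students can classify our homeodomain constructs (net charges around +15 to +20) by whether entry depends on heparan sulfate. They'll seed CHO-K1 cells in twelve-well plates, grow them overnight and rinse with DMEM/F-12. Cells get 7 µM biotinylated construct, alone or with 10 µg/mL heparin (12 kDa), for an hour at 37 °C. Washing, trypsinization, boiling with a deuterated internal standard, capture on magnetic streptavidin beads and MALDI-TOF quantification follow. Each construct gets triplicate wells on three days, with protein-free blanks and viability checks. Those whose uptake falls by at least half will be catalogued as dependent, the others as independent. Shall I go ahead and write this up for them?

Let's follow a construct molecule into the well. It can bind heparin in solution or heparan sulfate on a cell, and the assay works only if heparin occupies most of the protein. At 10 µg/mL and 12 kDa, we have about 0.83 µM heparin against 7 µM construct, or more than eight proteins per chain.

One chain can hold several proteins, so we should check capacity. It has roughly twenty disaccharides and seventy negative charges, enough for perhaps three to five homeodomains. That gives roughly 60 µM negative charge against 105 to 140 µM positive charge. Some protein will stay free, but is the bound protein really out of action? Long chains crowded with a multivalent cation can become bridged into large particles. With protein in excess, these should remain positively charged, much like transfection complexes, which cells readily endocytose at 37 °C. This dose could therefore raise uptake, though results differ between labs, and low-dose heparin can also inhibit. Trypsin cannot remove internalized protein, and the deuterated standard would faithfully quantify it, so a dependent construct could be catalogued as independent on all three days.

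The ratio alone cannot tell us which way uptake will move. Before writing this up, I would titrate heparin from zero through 10 to 500 µg/mL on constructs spanning your charge range, watching for a rise before the fall. Give the students a nontoxic dose well onto the inhibition plateau, probably 100 µg/mL or more.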